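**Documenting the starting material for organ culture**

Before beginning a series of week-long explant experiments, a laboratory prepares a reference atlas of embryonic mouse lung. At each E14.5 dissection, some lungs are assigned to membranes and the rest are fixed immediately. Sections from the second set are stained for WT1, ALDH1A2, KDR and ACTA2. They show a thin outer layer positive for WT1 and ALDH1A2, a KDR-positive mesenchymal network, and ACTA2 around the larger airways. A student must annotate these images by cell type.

Marker-based annotation assumes that each protein is expressed in its customary place. That assumption becomes unsafe in lungs explanted around E12.5 and maintained for six to eight days at an air-liquid interface. Smooth muscle markers ACTA2 and TAGLN, endothelial EMCN and matrix POSTN generally remain recognizable there, but WT1, ALDH1A2 and KDR may not. Even a normal explant may therefore offer no mesothelial outline to score.

The atlas sections come from the lungs fixed immediately. They never experienced culture, and the conventional assignments apply.

The student should check that sections stained without primary antibody show little background, then annotate by signal and position together. The flattened outer cells with nuclear WT1 and cytoplasmic ALDH1A2 are mesothelium. The KDR-positive network is endothelium, and the ACTA2-positive cells encircling the airways are smooth muscle. Each assignment should be confirmed in sections from several embryos. No replacement markers are needed, and mesothelial continuity can be recorded as seen. The legends should state the embryonic age and that the tissue was fixed at dissection.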